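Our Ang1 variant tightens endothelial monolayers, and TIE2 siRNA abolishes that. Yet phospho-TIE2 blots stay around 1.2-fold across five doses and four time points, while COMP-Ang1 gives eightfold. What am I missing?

Most likely your variant is a weak or partial agonist, and a little TIE2 activation at junctions is enough to tighten the barrier. The siRNA shows that TIE2 is required, which needn't mean a large rise in total phosphorylation. COMP-Ang1 only shows that your blot detects strong agonists, and I wouldn't add more doses or time points. I'd consider these, in order:

1. Activation is confined to junctions. A small pool at cell contacts gets diluted in whole lysate. Use confluent monolayers matched to the barrier assay for coating and medium, and give vehicle, variant or COMP-Ang1 for an hour. Co-stain for pTIE2 Tyr992 and total TIE2, using knockdown cells to check specificity. Outline a few hundred junctions per condition by VE-cadherin, then divide background-subtracted pTIE2 by total TIE2 to separate activation from receptor accumulation. A consistent rise over vehicle in three independent experiments indicates agonism despite the blot. Staining may be faint without TIE2 overexpression, so check the positive control first.

2. A small signal is being amplified downstream. Titrate COMP-Ang1 down until it matches your variant's barrier effect, then compare pTIE2, pAKT Ser473 and FOXO1 nuclear exclusion at 15 to 60 minutes. If COMP-Ang1 also gives about 1.2-fold there, the discrepancy largely disappears.

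3. Your antibody misses the relevant site. If it recognises only Tyr992, immunoprecipitate TIE2 and blot for total phosphotyrosine, or probe Tyr1102, which couples to PI3K.

4. TIE2 is permissive while the variant acts elsewhere, perhaps through integrins. Knockdown might also leave monolayers unable to tighten at all. Check their baseline and their response to 0.5 to 1 µM S1P, and confirm with a second siRNA.

Do the staining first, then the matched titration with the S1P control alongside. If the variant raises pAKT and moves FOXO1 out of the nucleus, and both effects vanish with TIE2 knockdown, you have good evidence of signalling that your receptor blot can't resolve.

If it remains ambiguous, rescue the knockdown with siRNA-resistant wild-type or kinase-dead TIE2 at near-endogenous levels. Rescue by wild-type alone shows that kinase activity is needed, while rescue by both suggests a scaffolding role and makes integrin blockade worth trying. Until then, call the effect TIE2-dependent, but avoid claiming that it is independent of phosphorylation.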